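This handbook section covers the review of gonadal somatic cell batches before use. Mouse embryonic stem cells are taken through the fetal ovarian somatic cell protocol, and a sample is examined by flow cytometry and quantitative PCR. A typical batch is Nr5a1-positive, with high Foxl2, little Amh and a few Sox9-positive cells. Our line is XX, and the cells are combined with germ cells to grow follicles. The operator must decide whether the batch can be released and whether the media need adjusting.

1. Confirm the intended cell type. High Foxl2 with little Amh is a problem when Sertoli-like cells are wanted from an XY line, and that case calls for 20 μM IWR1 on day 4. These XX cells are meant to build follicles, so the ovarian profile is correct and the standard protocol applies.

2. Retain 14 μM CHIR99021 at aggregation, because it drives the Nr5a1 induction that a gonadal culture needs.

3. Make the usual day 4 change to 20 ng/mL BMP4 and 2 ng/mL FGF9, with no WNT inhibitor. Suppressing WNT would work against the ovarian fate that you want.

4. Check Nr5a1 and Foxl2 against earlier good batches, since together they indicate ovarian somatic identity. Low Amh is expected at this fetal-like stage.

5. Do not reject a batch for a few Sox9-positive cells. Pax8-positive supporting-like cells express Sox9 even in XX cultures, and a PAX8 stain can settle any doubt.

6. Release the batch and combine it with germ cells on the normal schedule, because nothing in this profile needs correcting.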